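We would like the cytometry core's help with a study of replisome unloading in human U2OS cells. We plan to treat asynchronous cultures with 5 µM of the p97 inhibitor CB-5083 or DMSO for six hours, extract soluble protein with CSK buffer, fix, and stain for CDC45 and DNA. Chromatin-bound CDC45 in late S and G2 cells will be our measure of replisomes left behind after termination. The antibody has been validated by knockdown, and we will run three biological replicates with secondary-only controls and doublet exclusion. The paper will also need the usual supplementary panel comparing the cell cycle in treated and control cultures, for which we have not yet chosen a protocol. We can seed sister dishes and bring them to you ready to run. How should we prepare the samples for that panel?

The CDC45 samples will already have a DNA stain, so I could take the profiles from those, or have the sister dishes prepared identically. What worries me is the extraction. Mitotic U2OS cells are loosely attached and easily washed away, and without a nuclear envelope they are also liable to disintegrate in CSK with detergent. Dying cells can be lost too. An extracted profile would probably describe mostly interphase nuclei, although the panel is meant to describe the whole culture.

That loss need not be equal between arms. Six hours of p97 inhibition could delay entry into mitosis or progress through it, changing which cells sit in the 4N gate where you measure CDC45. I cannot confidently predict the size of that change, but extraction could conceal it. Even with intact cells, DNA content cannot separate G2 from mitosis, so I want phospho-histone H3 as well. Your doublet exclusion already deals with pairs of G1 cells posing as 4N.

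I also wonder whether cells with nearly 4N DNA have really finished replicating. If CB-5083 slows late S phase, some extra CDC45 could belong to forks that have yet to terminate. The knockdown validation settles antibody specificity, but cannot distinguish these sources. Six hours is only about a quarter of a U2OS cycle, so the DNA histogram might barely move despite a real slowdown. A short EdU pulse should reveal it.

Yet a pulse at the end would show only current synthesis, and you need to know whether cells actually advanced to termination while the drug was present. An inhibitor with so many substrates downstream could hold up G1, S and G2 at once. Each phase would then keep about its usual share of cells, and the panel could pass a nearly stationary culture as normal.

I would therefore label first. Give the sister dishes 10 µM EdU for 30 minutes, fix one immediately, and wash the others into CB-5083 or DMSO for three or six hours. Pool the medium with the trypsinised cells to keep mitotic cells, and fix without CSK extraction. Then permeabilise, perform the click reaction, and stain for phospho-histone H3 and DNA.

The panel should show the DNA content of labelled cells over time, with mitotic fractions alongside. Control cells should move toward 4N. If treated cells stay near their starting position, you cannot attribute all their extra CDC45 to failed unloading, because stalled forks would retain it too.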